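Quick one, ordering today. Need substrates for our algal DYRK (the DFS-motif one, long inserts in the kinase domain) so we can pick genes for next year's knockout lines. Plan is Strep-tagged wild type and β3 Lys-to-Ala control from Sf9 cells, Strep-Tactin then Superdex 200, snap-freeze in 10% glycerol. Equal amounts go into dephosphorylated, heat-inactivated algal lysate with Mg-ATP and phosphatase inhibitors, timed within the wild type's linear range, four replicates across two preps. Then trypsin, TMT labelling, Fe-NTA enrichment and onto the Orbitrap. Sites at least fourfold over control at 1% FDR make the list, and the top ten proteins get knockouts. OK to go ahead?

Each TMT ratio measures how much more phosphopeptide forms with the wild-type preparation than with the mutant, so the list depends as much on the control being inactive as on the wild type working. Algal kinases and existing phosphorylation should contribute little after heating and dephosphorylation, and any remainder is shared by both arms. Sf9 kinases should be reduced by two purification steps and largely cancel if carried over equally. Denatured lysate may expose normally buried sites, but that is a tolerable limitation in a screen followed by genetics.

The less secure assumption is that the lysine substitution kills this enzyme. The β3 lysine normally positions ATP's phosphates, and replacing it usually removes most activity. However, DFS in place of DFG and long inserts suggest an unusual active site, and some atypical kinases tolerate loss of that lysine. Inserts can also make the correct residue harder to identify by alignment. A mutant retaining roughly a quarter of normal activity would put real substrates at the fourfold cutoff, and TMT ratio compression could push them below it with even less residual activity.

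Establishing the wild type's linear range does not test this. Nor does it prove that the measured activity belongs to the DYRK. An active mutant and an inactive wild type with a shared contaminant could both give a nearly empty list, leaving preparation differences to decide next year's knockouts.

The lysine mutant may well be adequate, but the risk is real enough for two precautions. Place the order today with an additional catalytic-loop Asp-to-Asn construct as a fallback. Then, before TMT labelling, compare both mutants with wild type in the assay used to set the linear range, and use a control that stays soluble and shows near-background activity. With that separation established, the screen is reasonably likely to give useful candidates.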